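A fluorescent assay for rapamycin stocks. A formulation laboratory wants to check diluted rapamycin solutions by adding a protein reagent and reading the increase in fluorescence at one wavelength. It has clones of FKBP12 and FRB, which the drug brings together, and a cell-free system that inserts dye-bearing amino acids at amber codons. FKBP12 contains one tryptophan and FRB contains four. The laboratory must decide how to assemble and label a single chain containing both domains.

The usual approach is to join the domains in either order and label both the N-terminus and the linker, as in some antibody sensors. However, tryptophan quenches only at close range, so order matters. The second dye can also weaken the response, probably by adding dye-to-dye quenching that binding does not release.

Instead, build the chain in this order: a short tag carrying one ATTO520, about eight flexible residues, FRB, about fifteen flexible residues, FKBP12, and a C-terminal purification tag.

Test 0.5 nM sensor at 25 °C in PBS with 0.05% Tween 20 and 1% BSA. Read it with solvent alone (F0) and two minutes after adding 1 µM rapamycin (Fsat). Read the same concentration in 7 M guanidine hydrochloride with 100 mM DTT (Fden). Fden/F0 estimates the ceiling, while (Fsat − F0)/(Fden − F0) gives the fraction released. If little is released, more quenchers are unlikely to help. Expect roughly 1.5-fold brightening, far below the ceiling. Calibrate with a four-parameter logistic fit. The evidence covers few layouts, so compare alternatives if resources allow.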